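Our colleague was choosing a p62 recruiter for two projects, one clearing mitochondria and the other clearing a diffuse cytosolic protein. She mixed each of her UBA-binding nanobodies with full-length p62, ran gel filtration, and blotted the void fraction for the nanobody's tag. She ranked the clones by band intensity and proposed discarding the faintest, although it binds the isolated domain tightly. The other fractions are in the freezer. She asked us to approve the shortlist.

A nanobody band in the void arises only when two things hold: the nanobody binds, and p62 remains large. This ranking confounds them. A UBA binder can disassemble p62 despite an intact PB1 domain, so the faintest clone may have bound well and moved its partner into later fractions.

Before approval, she should blot the frozen fractions for both proteins and run assembly-defective p62 K7A/D69A and nanobody alone as markers. Full-length p62 accompanying nanobody near or just before the mutant would indicate disruption. She should confirm this by titrating to a saturating excess over subunits and counting large particles in negative stain.

The projects may then need different clones. Diffuse cargo calls for preserved oligomers, which concentrate LC3-interacting motifs. A mitochondrial surface can cluster receptors itself, so a disruptive clone may work there and even offer selectivity. That expectation rests on one nanobody, and the required density is unknown. She should test each candidate on soluble and mitochondrial mCherry-GFP reporters, with p62 fused directly to the targeting module as a positive control.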